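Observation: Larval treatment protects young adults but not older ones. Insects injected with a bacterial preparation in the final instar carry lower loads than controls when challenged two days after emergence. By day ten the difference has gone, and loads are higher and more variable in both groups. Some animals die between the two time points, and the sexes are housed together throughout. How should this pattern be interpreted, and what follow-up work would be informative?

The likeliest explanation is that the larval response carries over into early adulthood and then fades. Antimicrobial peptides, or bacterial material that keeps inducing them, can persist through metamorphosis, so the early benefit need not imply immune memory.

The higher, more variable loads in both groups suggest an additional effect of age or mating, which suppresses antibacterial defence in many insects. That variation could also hide continuing protection. Selective death is a further possibility, since losing the weakest controls would make the groups converge. For now, the supportable claim is that treatment lowers loads at day two, with no detectable effect among survivors at day ten.

I would follow up in this order:

1. Reanalyse the existing data. Test the treatment by age interaction on log loads, accounting for sex and cage. If the day ten confidence interval includes the day two effect, waning has not been established. Compare mortality too, since low, similar losses make survivor bias less likely.
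2. Separate age from mating. Challenge virgin and mated adults of each sex at days two, five and ten, at equal housing density. Start with about 20 per group across at least three cages, and stagger rearing so that all ages receive the same inoculum. Protection that lasts only in virgins implicates reproduction or cohabitation, while equal decline supports fading with time.
3. Sample unchallenged adults at each age. Elevated antimicrobial activity or peptide expression that declines alongside protection supports carryover. A normal baseline followed by a stronger response to challenge suggests priming. If the preparation was live, plate these animals to check for persistence. If it was killed, protection might fade as it is broken down, which you can test by giving larvae a lasting stimulus such as live bacteria or undegradable microspheres.
4. Measure loads immediately and at about 6 and 24 hours, and follow survival in a parallel group. If older animals are overwhelmed, a tenfold lower dose may reveal remaining protection.

Include saline-injected and unwounded controls, and record deaths from larval treatment onwards. If only one new experiment is possible, choose the age and mating comparison.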